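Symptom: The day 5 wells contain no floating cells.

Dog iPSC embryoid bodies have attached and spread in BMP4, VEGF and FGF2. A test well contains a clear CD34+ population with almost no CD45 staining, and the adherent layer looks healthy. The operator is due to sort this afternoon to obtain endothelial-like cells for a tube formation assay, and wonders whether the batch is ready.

Proceed with today's sort. Daily bracketing around day 7 is needed when collecting canine CD34+CD45+ blood progenitors, which emerge with the first round cells and can be gone by day 9. This assay calls for endothelial-like cells, which become enriched on days 3–5, so the absence of floating cells and CD45 is expected.

Gently dissociate the adherent layer, filter it, and sort live, single CD34+CD45− cells. Replate them in endothelial medium. Because CD34 alone does not establish identity, confirm a marker such as CD31 or VE-cadherin before assessing tube formation.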